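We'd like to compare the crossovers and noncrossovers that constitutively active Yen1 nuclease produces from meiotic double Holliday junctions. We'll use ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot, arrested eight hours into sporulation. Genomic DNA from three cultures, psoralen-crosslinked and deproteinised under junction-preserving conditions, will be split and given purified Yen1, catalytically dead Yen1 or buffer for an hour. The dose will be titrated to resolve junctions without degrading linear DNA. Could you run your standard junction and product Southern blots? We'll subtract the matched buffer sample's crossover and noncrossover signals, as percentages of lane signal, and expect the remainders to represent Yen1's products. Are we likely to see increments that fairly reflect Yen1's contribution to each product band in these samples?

For the subtraction to work, the DNA must contain enough junctions, the background must be the same in each aliquot, and Yen1 must change the product signals without distorting the lane total.

The substrate should be there, since ndt80Δ cells accumulate double Holliday junctions and make few crossovers. They do make noncrossovers, so that increment will sit on a higher background and be less precise. However, splitting each preparation gives every treatment the same starting products, and the titration guards against Yen1 destroying them. For scale, if junctions hold 15% of the signal and two thirds are resolved, ten percentage points move into linear bands. A band receiving even a tenth of that should show a measurable gain.

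Junctions might also fall apart during incubation or digestion, producing more background in the buffer sample than in one Yen1 has already cleared. Psoralen crosslinks restrain the branch migration this would require, and the preparation preserves junctions. Dead Yen1 covers effects of binding or contaminating nucleases. Nor should the denominator shift appreciably, because resolution redistributes hybridising DNA within the lane.

The least established assumption is that products made in a tube will register like those made in cells. They will retain nicks, but nicked duplexes run essentially at their normal length on native gels, and the flanking restriction sites still identify crossovers. Noncrossover detection depends on the central marker, which could resist digestion if it lay in heteroduplex. No mismatch repair follows cleavage in vitro, but these junctions formed and persisted in cells with no stated repair defect, so much of that correction should precede extraction. Any remaining heteroduplex could affect which band a molecule enters, and noncrossovers with parental markers will run with the parents. This limits extrapolation to all resolution events, but the gain in a scored band would still be DNA that Yen1 released, which is the quantity requested.

I would therefore expect the increments to fairly reflect Yen1's contribution to each product band. The junction and product blots should go ahead as planned, with the matched buffer subtracted for each culture.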